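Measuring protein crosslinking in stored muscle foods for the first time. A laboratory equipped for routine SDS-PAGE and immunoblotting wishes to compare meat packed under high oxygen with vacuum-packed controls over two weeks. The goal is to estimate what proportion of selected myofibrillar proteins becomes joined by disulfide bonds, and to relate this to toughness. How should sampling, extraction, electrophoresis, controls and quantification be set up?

Compare paired non-reduced and reduced samples on stained gels, focusing on myosin heavy chain.

- Split muscles from at least six animals between vacuum and 80% oxygen/20% carbon dioxide at 4°C. Sample separate packs at consistent depth on days 0, 4, 7 and 14.
- Homogenise with 20 mM NEM near pH 7 to block artefactual disulfides, then solubilise in 5% SDS. Measure recovery, since crosslinked protein can pellet.
- Run 3 to 8% Tris-acetate gels with and without 100 mM DTT, including an oxidised control.
- Within Coomassie's linear range, estimate the crosslinked fraction as 1 minus the non-reduced/reduced monomer ratio. Reserve ordinary immunoblots for identification, because oxidation may mask monomer epitopes and exaggerate crosslinking. For proteins detectable only by antibody, reduce an excised non-reducing lane, rerun it sideways and blot, comparing monomer on the diagonal with protein released below it.
- Measure Warner-Bratzler shear force on matched, identically cooked steaks, accounting for animal statistically.

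Also blot reduced samples for desmin, since slower proteolysis can contribute to toughness.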